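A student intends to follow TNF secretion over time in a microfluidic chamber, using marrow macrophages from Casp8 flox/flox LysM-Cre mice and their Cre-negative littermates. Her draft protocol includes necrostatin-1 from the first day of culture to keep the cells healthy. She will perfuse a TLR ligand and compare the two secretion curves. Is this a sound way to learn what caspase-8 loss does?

Question 1. What could her curves miss?

They could miss part of the phenotype. Necrostatin-1 inhibits RIPK1 and suppresses some TNF and IL-6 responses to TLR ligands, as well as ATP-independent IL-1β secretion. With the drug in every chamber, she cannot see what it has removed.

Question 2. Can she get deficient cells without it?

She may well be able to. Flox/flox marrow with a myeloid Cre can yield them in 100 ng/mL M-CSF without necroptosis rescue. That recipe is workable, though not proven better than others. Results differ between labs, and evidence on yield is thin.

Question 3. How should she revise the plan?

She should first grow marrow from about three mice per genotype, without inhibitor, in her usual medium and in 100 ng/mL M-CSF. On day 7 she should assess viable yield, deletion by PCR and immunoblot, and LDH release before and after stimulation. Given good yield, good deletion and modest death, she should run her main chambers drug-free and add 30 µM necrostatin-1 only to parallel ones.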